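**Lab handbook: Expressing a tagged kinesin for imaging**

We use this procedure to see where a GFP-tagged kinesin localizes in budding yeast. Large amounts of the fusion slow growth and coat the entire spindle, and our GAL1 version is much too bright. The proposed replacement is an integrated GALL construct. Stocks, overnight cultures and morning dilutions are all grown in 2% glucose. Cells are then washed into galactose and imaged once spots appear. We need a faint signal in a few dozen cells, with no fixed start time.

The cells remain in glucose right up to the wash, and that makes GALL a suitable choice. GALL causes trouble when cultures wait in raffinose, where the off state rests on Gal80 alone. It leaks more than full-length GAL1 in that medium, probably because it has lost one of two adjacent Gal4 sites. Glucose adds repression through Mig1 and masks the difference. Since this procedure also calls for low induced expression, build the strain as proposed.

1. Integrate the GALL fusion and verify that there is one copy. Extra copies would raise the dose you are trying to lower.

2. Select and store transformants on glucose. This keeps the fusion repressed and avoids favoring cells that have lost expression.

3. Dilute the overnight culture into fresh glucose medium and grow it to mid-log phase. The cells will then be dividing and still well supplied with the repressing sugar.

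4. Wash twice in sugar-free medium and resuspend in 2% galactose. Glucose that is carried over delays induction.

5. Inspect a sample every half hour or so. Cells coming from glucose can lag for hours, and GALL output can decline after its peak, so choose the imaging time by looking.

6. Image an untagged strain in the same medium with the same settings. GALL reaches only about 2% of induced GAL1, so you need to distinguish faint spots from autofluorescence.

7. Score localization cell by cell, and note whether the spindles look normal. GALL output fluctuates, so differences in brightness need not reflect anything about the kinesin.

If the spots are clear and the spindles are normal, adopt the strain for routine imaging. This procedure needs no promoter comparison in raffinose, because the cells never encounter it.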